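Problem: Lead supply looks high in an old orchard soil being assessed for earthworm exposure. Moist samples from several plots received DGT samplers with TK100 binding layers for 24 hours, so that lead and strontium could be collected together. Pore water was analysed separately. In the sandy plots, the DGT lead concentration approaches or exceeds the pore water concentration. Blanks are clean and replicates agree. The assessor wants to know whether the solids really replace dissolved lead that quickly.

Such readings can arise when the sampler changes the soil it touches. TK100 gives up protons as it binds cations, and the added acidity can free sorbed lead. Every replicate does the same thing, and blanks contain no soil, so neither reveals it. Results can be roughly three to ten times those from Chelex resin, with weakly buffered soil most at risk.

Repeat the deployment with Chelex under identical conditions. For each resin, calculate R by dividing the DGT concentration by the pore water concentration. Where TK100 is clearly higher, report resupply from Chelex. An R near 0.2 means that resupply is limited.

Include every plot. An R above 1 signals mobilization once measurement errors are excluded, but lower values can be inflated too, even in calcareous soil. If you cannot repeat the work, label the TK100 values as upper bounds, since no single correction fits all soils.

Acidification is the likely cause but is unconfirmed. Check by comparing pH at the sampler face with bulk soil pH. Keep TK100 for strontium and isotope ratios.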